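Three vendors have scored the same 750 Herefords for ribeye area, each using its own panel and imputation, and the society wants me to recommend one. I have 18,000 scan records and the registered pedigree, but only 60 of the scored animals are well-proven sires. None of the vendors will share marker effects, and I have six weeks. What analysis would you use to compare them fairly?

I'd run a bivariate REML analysis for each vendor, with scanned ribeye area as one trait and the vendor's score as the other, and compare the genetic correlations. This needs no marker effects and uses all 18,000 records, whereas 60 proven sires alone are too few to separate the vendors.

1. In week one, ask each vendor which of your animals and records were in its training data, and the cutoff date. Overlap is the biggest threat to fairness, because it rewards whoever has already seen the answers. Remove the scores and scan records of any animal used by any vendor, so all three face the same set. If a vendor won't say, use animals scanned after its equation was released.

2. Fit the society's usual scan model, with contemporary group, sex, age and a pedigree animal effect. Check whether each vendor predicts scan or carcass area, and at constant age or weight, since scan data favour a scan-trained product.

3. Give each score a mean, birth year and an animal effect, and run it alone first. Genotyping, imputation and pedigree errors can pull its heritability well below one, by different amounts for each vendor, so forcing a zero residual could distort the ranking. Estimate each score's residual variance, plus the residual covariance if scored animals were also scanned. If that variance converges to zero, fix it at a small value and drop the covariance. If all three heritabilities are low, check parentage and sample IDs. If only one is, ask about that vendor's genotyping and imputation.

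4. Record each genetic correlation, score heritability and the genetic regression of ribeye area on score. The slope should be one for breeding values in matching units, or two for progeny differences. Poor scaling is correctable, so rank on correlation.

5. Test the differences as paired comparisons, because the estimates share animals. Use a four-trait model if it converges. Otherwise, bootstrap sire families and compare the vendors' correlations with adjusted phenotypes within each sample.

6. Cross-check against deregressed EBVs of those proven sires that weren't in training.

Allow two weeks for data, two for analysis and two for checks and reporting. Agree the decision rule with the society before seeing results, as differences below about 0.1 will probably be inconclusive. In that case, choose on price, turnaround and access to raw genotypes, which the society will need for its own single-step evaluation.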